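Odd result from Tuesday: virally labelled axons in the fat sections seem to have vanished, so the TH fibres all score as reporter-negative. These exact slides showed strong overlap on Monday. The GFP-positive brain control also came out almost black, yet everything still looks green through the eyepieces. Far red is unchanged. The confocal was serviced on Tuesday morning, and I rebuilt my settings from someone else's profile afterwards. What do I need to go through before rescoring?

The rebuilt green channel is the likely culprit, since green through the eyepieces means the fluorophore has survived.

1. Open a Monday image and reuse its settings, or copy them from the metadata.
2. Check that the 488 nm laser is on, the dichroic is right, and the correct detector is collecting about 500 to 550 nm.
3. Match power, gain, offset, pinhole (about 1 Airy unit) and display range.
4. Image the brain control. If it stays dark, try a fluorescent test slide and ask the facility to check 488 output and alignment after the service.
5. Once it recovers, confirm overlap in one of Monday's fields and save your own profile.

Reimage everything from Tuesday before rescoring, as those negatives aren't valid.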